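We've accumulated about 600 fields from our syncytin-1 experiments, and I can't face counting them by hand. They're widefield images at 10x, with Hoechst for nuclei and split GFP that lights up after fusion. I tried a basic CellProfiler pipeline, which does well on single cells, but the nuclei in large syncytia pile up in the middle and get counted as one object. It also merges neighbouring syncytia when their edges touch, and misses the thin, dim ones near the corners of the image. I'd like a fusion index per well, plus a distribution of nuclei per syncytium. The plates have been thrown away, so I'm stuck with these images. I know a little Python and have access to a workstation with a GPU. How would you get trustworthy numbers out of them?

I'd segment nuclei and syncytia separately, and estimate piled-up nuclei from Hoechst intensity, since no model can reliably split nuclei that overlap completely.

Start with flat-field correction, which should recover many dim corner syncytia. CellProfiler can estimate a smoothed illumination function for each channel across all your fields. Subtract background too, and measure on images that haven't been individually rescaled.

Segment nuclei with StarDist or Cellpose on the GPU. For each clump, divide integrated Hoechst intensity by the median for single nuclei in that field. Saturated clumps give only lower bounds, so flag them and use area as a rough cross-check.

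For syncytia, fine-tune Cellpose on 20 to 30 corrected GFP and Hoechst images, including touching and dim examples. If it struggles with the giant ones, downsample, or use ilastik with a boundary class and fix the remaining merges in napari.

Calculate the fusion index as nuclei in GFP-positive objects with at least three nuclei divided by all nuclei, summing counts across each well. Merged neighbours barely affect this, but do distort the size distribution. Report that in bins (3 to 5, 6 to 10, 11 to 20, over 20), listing border-cut syncytia separately.

Finally, hand-count about 15 held-out fields blind, spanning your conditions. Aim for agreement within roughly 10%, with no bias that grows with fusion, then freeze the settings.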